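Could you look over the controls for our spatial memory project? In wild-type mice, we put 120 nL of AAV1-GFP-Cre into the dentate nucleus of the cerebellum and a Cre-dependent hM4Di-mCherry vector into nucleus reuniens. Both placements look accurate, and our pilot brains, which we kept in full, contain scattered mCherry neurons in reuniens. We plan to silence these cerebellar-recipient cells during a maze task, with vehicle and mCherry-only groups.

The missing control concerns who supplied the Cre. Reuniens receives parabrachial input, and an accurate dentate injection can still infect parabrachial neurons, apparently by tracking along the superior cerebellar peduncle. You could be silencing parabrachial recipients, and both planned controls would look perfectly normal.

Start with the pilot brains. Section forward along the peduncle through all of the parabrachial nucleus on the injected side, taking in its external lateral portion. Photograph GFP there, in the dentate core and in ventrolateral thalamus without changing settings. Dim nuclei resembling the thalamic ones fit synaptic transfer, whereas nuclei rivaling the core point to direct infection.

Next, inject a conventional retrograde tracer into reuniens in separate mice and look for dentate somata. Do this before investing in behavior, and treat the connection as unresolved meanwhile.

If it holds up, use smaller, more dorsal injections. Reject animals with substantial parabrachial infection, and plot mCherry counts against trace infection in the remainder. Evidence for this leak is limited and no rejection threshold is established, so state your criterion beforehand.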